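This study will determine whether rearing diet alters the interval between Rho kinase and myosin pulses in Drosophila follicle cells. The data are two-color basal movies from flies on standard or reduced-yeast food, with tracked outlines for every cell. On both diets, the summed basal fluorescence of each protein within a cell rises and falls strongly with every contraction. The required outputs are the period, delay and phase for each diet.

Mean intensity over the whole basal outline will be the measurement for both proteins. Such a mean becomes misleading when a regulator merely changes position within the plane, as myosin phosphatase does, because enrichment at one site is balanced by depletion elsewhere and the total stays flat. Here the summed signals of both proteins cycle under both diets. The basal surface is gaining and losing protein, so the existing outlines capture the changes to be timed.

1. Cells will be included if they remain in focus and correctly tracked through several complete contractions. Inclusion will be decided with diet labels concealed.
2. The mean of each channel will be extracted from each outline in every frame, and background will be subtracted.
3. Each trace will be corrected for photobleaching and divided by its temporal mean, with identical processing for both groups.
4. The period will be the lag of the first autocorrelation peak after zero. It will be calculated for both proteins to confirm that they share a rhythm.
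5. The delay will be the lag maximizing C(τ) = corr[myosin(t), kinase(t + τ)], searched within half a period of zero. Negative values will mean that the kinase leads. Rho kinase ordinarily leads by about a minute, so the frame interval must be well below that.
6. Phase will be calculated as 360° × delay / period. This will distinguish a shift in relative timing from a general slowing of the cycle.
7. Cell values will be summarized within each egg chamber, since neighboring cells are not independent. Differences between diets will be reported with confidence intervals that account for chambers taken from the same fly.

An inert fluorophore imaged with the same settings will be used to assess brightness changes caused by contraction or focus drift. Antibody staining at different pulse stages will be used to check that the tagged kinase represents the endogenous protein. Conclusions will concern the timing of net basal recruitment, since fluorescence intensity does not directly report kinase activity.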